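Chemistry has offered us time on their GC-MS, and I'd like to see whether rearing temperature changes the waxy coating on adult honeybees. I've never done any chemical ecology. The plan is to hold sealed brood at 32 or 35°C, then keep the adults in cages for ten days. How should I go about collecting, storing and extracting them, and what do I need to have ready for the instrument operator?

I'd wash individual bees in hexane to collect their cuticular hydrocarbons. Split brood from at least three colonies between the temperatures, ideally with replicate incubators. Cage adults in equal groups within 24 hours of emergence, separately by colony and treatment, and keep all at one temperature. Aim for five random bees from each of two cages per combination.

Some caged bees develop forager-like hydrocarbons by day eight, and their share varies among cages, which can mimic or hide a temperature effect. Collect nurses and returning pollen foragers from your hives as references.

At ten days old, freeze the caged bees individually in glass vials at −20°C, or −80°C for long storage. Avoid ethanol, plastics and Parafilm, and use solvent-rinsed glass with PTFE-lined caps.

Thaw each bee until dry, then swirl it in 1 mL of GC-grade hexane for five minutes in a fume hood. Include an internal standard, such as 10 µg of octadecane. Transfer the extract, concentrate it under gentle nitrogen to about 200 µL, and freeze it in an autosampler vial with a glass insert. Make a bee-free blank with each batch.

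Bring the operator a randomised sample list, blanks, a pooled extract for repeat injections and an alkane ladder reaching C40. Say you expect roughly C21 to C35 alkanes, alkenes and methylalkanes. A reasonable start is 1 µL splitless on a DB-5-type column, ramping to 320°C.

Run three spare bees first to settle the concentration, and save half of every extract for reruns. Cluster your profiles with the references to assign each bee's state. With cage and colony as random effects, test whether temperature changes the forager-like share as well as the profiles within each state.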